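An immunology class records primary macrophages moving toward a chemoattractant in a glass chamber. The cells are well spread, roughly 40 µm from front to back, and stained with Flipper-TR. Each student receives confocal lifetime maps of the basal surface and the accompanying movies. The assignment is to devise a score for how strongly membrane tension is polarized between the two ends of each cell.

**1. Which choice most affects the score?**

Compare the front with a reference that also includes an edge. Identify the protruding and retracting ends in the movie, draw matched regions reaching 10 µm inward from each, and calculate A = mean τ(front) − mean τ(rear). A positive A generally indicates a tenser front.

**2. Why would the cell centre be a poor reference?**

On glass, the whole perimeter carries a 1–2 µm fringe of long lifetime. The probable cause is the inclusion of unadhered membrane, which reads about 0.25 ns higher. The centre lacks this fringe, so even an unpolarized macrophage would appear polarized. With matched ends, the fringes roughly cancel, leaving the contribution of the long decline behind the protrusion.

**3. How can students check that their score reflects that decline?**

They should plot lifetime against distance from each end. The front should keep falling for about 10 µm or more, whereas the rear should settle within a few micrometres. Cancellation is imperfect because thin lamellipodia can mix both membranes farther in, and the region depth has not been benchmarked.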